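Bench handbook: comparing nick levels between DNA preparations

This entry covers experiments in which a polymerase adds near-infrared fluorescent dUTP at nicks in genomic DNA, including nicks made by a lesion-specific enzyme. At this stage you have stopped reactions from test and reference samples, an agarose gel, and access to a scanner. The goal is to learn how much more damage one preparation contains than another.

1. Run every reaction through a P30 gel-filtration spin column before loading. Dye stocks can hold fluorescent impurities that comigrate with DNA, inflating even well-resolved bands and shrinking fold changes.

2. Check each lot using full-dye controls lacking DNA or polymerase, with and without the column. CF680R-dUTP consistently needs cleanup, Atto680-dUTP sometimes does, and other dyes remain uncertain.

3. Repurify if cleaned controls show appreciable genomic-position fluorescence, because calibration cannot correct it.

4. Leave out the column only when uncleaned controls are negligible beside your dimmest sample, where background matters most.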